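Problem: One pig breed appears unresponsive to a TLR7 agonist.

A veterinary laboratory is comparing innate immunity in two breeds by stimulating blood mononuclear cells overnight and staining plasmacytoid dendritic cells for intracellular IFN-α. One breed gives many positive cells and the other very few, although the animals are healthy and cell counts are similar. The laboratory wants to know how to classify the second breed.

Try blocking secretion earlier before classifying it. Staining misses IFN-α released before brefeldin A is added, so a late addition can hide a short-lived response. Using immediately processed blood, add 10 µg/mL at 2 hours after stimulation, with parallel additions at 4 and 8 hours, and harvest at 18. The 2-hour starting point comes from monkeys and needs checking in pigs, so also track IFN-α mRNA in unblocked wells at all four times. Apply to both breeds whichever block captures the shorter response, and report magnitude separately from duration.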